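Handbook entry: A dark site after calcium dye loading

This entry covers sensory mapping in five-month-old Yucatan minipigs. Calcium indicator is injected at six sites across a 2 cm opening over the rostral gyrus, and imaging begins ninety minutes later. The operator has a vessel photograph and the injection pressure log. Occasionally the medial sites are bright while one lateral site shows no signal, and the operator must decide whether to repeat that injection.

A hasty report of "site covered by bone" would misidentify the fault and prompt needless drilling. Lateral sites become buried when a young pig's skull remodels over weeks or months between surgeries. Only ninety minutes have passed here, so troubleshoot this as an ordinary loading failure.

1. Find the puncture using the vessel photograph, because a small stage error can put a good site outside the field of view.
2. Rinse away surface blood and check immersion and focus, since any of these can hide the signal.
3. Revisit a bright site with identical settings to confirm that the microscope is still working.
4. Review the pressure log and test the pipette away from the tissue, because a clog may have prevented delivery.
5. If the site remains dark, inject fresh dye nearby with a new pipette. Allow the full loading time, since cells need to take up the indicator.
6. Keep the existing opening and the evenly spread layout. Moving sites toward the midline would only reduce the area you can map.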